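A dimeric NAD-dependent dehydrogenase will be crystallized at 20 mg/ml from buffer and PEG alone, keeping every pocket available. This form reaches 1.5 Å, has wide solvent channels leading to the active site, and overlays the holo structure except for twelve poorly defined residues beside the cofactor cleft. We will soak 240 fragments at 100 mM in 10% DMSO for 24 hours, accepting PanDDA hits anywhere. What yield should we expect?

The usual concern is that crystal packing will keep fragments out, but the wide channels make that unlikely. The weaker point is that unusual observations will be taken as detections, with no measure of how often blanks look unusual. Over many trials, mistaken detections can exceed true ones. Field ecologists face this when distant calls and old food piles make uninhabited plots appear inhabited.

The misleading signs here would come from the twelve residues. Without NAD to hold them, they can adopt different positions in different crystals, each departing from PanDDA's average. Expect plenty of events, possibly almost all false, with real binders hard to pick out.

Neither resolution nor a close overall match makes an apo crystal fit for screening when its cofactor loops are mobile. Filling the cleft costs little even when all hits are welcome, since ligands there are likely to be unselective. Please revise the protocol.

1. Add saturating NAD, starting at 5 mM, before setting drops. Leave out substrates and inhibitors.
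2. Verify cofactor density and loop order after a 24-hour mock soak, adding NAD to the soak if occupancy drops.
3. Pilot PanDDA on about 40 solvent-only crystals and several fragment soaks, using a complete ground-state model. Release the library if events no longer cluster on those residues.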